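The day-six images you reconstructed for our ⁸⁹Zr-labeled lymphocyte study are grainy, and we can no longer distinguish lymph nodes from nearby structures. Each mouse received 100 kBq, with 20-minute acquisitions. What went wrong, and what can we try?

The likeliest problem is too few counts. By day six, 100 kBq has decayed to about 28 kBq before any excretion, and only 23% of ⁸⁹Zr decays yield a positron. Each node holds a tiny fraction of that. My reconstruction settings could also have amplified the noise, so that's the first thing to test.

From the existing raw data, I'd reconstruct a single 20-minute frame with fewer iterations, voxels around 0.8 mm and a 1 to 1.5 mm Gaussian filter, then locate nodes on CT. Extra smoothing will merge close structures, so compare a few settings and apply your choice to every timepoint. If an early scan cut to the same counts looks equally poor, counts are the limit. If it looks much better, check the energy window and detector background.

If the mice are available, rescan promptly for 60 to 75 minutes, keeping them warm, which roughly recovers the counts of a 20-minute scan on day zero. Then dissect and gamma count the nodes, which is your most reliable measurement.

Next time, lengthen the late scans or image nodes at days two to four. Aim for 200 to 300 kBq by injecting more cells if you can, since more activity per cell can impair lymphocyte survival and homing.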